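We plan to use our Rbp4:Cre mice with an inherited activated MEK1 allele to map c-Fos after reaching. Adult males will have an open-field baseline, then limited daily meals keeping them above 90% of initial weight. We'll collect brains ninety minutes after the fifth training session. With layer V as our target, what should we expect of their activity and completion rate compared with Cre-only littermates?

Any forecast depends on whether your targeting tool picks out only what it is known for. Specificity is established among a limited set of alternatives, and a wider setting supplies new ones. Primers trusted to detect one diatom genus, for example, also amplify another in Arctic seawater, padding the species count.

In a whole mouse, Rbp4:Cre reaches the liver as well as the cortex. Expect enlarged livers and less open-field travel in your mutants, and don't count on all of them finishing. Even the mild restriction you describe can make them ill or kill them. Neither the frequency nor the cause is established, and a heavy liver could hide wasting from your scales.

Replace the limited meals with a 2-4 hour fast before each daily 5-minute session, feeding both groups freely otherwise. Begin at two hours and require twenty reaches during shaping. Examine body condition every day, and stop fasting and involve your veterinarian if it declines. The lower baseline activity may be systemic, so don't present it as evidence of faulty layer V neurons.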